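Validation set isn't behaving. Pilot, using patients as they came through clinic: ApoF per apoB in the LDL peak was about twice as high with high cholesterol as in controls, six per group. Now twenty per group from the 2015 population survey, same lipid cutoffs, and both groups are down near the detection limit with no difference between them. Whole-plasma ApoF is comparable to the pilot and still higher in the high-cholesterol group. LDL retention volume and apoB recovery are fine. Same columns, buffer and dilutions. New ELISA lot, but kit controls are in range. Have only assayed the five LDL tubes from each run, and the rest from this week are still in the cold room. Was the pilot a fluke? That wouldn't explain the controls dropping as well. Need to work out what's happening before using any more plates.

I doubt it was a fluke. In long-frozen plasma, ApoF leaves LDL and elutes near 96 kDa, which would lower both groups while sparing the totals.

Keep those cold room fractions. For one run per group, assay every fraction from the void to past albumin now on one plate, alongside input plasma and freshly isolated LDL from a new draw.

If the 96 kDa peak is there, estimate original LDL-bound ApoF in each run as the LDL peak plus the 96 kDa peak, summing concentration times volume. Exclude the 470 kDa HDL pool, which appears stable. Divide by apoB in the whole LDL peak. Individual recovery is uncertain, so report this as a reconstruction, match storage times between groups and confirm with fresh clinic samples.

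If fresh LDL also reads low, test the new lot by spike recovery in column buffer, which kit controls don't cover. If the survey fractions fall well short of input, suspect aggregates lost before the column or dilution below detection.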